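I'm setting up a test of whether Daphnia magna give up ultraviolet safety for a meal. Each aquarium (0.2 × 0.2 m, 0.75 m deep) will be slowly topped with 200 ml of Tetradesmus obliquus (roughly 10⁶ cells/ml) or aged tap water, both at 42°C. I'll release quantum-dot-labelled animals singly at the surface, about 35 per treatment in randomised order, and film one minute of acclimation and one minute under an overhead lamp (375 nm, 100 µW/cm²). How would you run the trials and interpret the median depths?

Warm liquid floats, so 200 ml forms a surface layer about 5 mm thick. Could its algae act as a sunshade? You have about 500,000 cells per square centimetre, each absorbing over roughly 10 µm², which removes only around 5% of the ultraviolet. Scattered light mostly continues downwards, so both groups face much the same threat.

Keep fasting time and release consistent, renew the layer regularly, and track blind. Calculate each animal's median depth for each minute, then compare treatments, allowing for shared fills. Expect controls to dive under the lamp. If animals with algae remain shallower during exposure, they are accepting more ultraviolet to stay near food.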